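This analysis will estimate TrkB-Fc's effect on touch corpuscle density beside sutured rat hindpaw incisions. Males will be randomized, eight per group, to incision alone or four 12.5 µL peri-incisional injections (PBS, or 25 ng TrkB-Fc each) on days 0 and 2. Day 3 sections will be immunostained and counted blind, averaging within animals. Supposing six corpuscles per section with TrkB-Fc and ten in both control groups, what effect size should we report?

We will report four fewer corpuscles per section with TrkB-Fc than with PBS, a 40% reduction (six versus ten, a ratio of 0.60). The PBS group is the primary comparator because it received the same injections on the same schedule. The comparison with incision alone gives the same estimate and will be reported as secondary.

The animal is the unit of analysis, so each group contributes eight values, however many sections are counted. We will analyze the animal means by one-way ANOVA with a planned contrast between TrkB-Fc and PBS, and give the difference with its 95% confidence interval. That interval, and any standardized effect size, must come from the observed variation between animals and cannot be calculated from the group means alone.

Injecting 50 µL beside a fresh incision on two occasions could in principle disturb the wound enough to change the counts. For that to explain the result, however, PBS would also have to lower them, and the PBS and incision-only groups both average ten. Any effect of needles or fluid is also shared by the two injected groups and drops out of the primary contrast. For the decoy itself to act through healing, a total of 200 ng would have to alter the wound enough to remove two fifths of the neighboring corpuscles in three days. Nothing here suggests that, and closure at this stage is largely maintained by the sutures. Even such an indirect route would be part of the treatment's effect and would leave the estimate unchanged.

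With randomized allocation and blind counting, the difference can be attributed to the treatment. The result will be stated as a 40% lower density of immunostained touch corpuscles beside the incision on day 3 in male rats given TrkB-Fc, relative to vehicle.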